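In the heads of White Leghorn chick embryos from some certified specific pathogen free flocks, uninjected tissue stains for the retroviral Gag proteins p19 and p27. These proteins are the usual markers for cells infected with the gene delivery vector RCAS, so Gag staining can credit the vector with cells it never reached.

The background ranges from broad areas of retina, brain and mesenchyme to retinal columns of two or three cells resembling infected clones. Some flocks contain both positive and negative embryos, so a few negative controls cannot clear an injected flockmate. Staining both proteins does not help, because they appear together.

The likely source is viral DNA inherited in the chicken genome. Even stained embryos have no detectable virus in their amniotic fluid, so testing it does not predict staining. Neither does genomic PCR for p27.

Check your flock directly. Take about eight uninjected embryos at your working stage and stain every fifth 10 μm cryosection through your tissue, using AMV-3C2 against p19 (1:5) or Charles River rabbit anti-p27 (1:1000). Include infected and secondary-only controls. The background occurs at embryonic days 6 and 11. Whether limbs, trunk, other stages, other breeds or lines free of inherited viral DNA are affected isn't established, so check those too.

If no uninjected embryos stain and the controls work, Gag is reasonable for patterns that recur across injected embryos. Keep uninjected controls and screen each new flock, even from the same supplier. Confirm small clones and one-off findings another way, because eight embryos will miss a one-in-ten background rate about 40% of the time.

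If any stain, switch to a flock that passes this screen, or validate another marker. It must label known infected tissue while leaving Gag-positive patches in uninjected embryos unlabeled.

For vectors with a subgroup A envelope, chicken anti-RSV A antiserum (Charles River 523501) at 1:5000 is a workable marker. Try incubating overnight at 4°C and detecting with fluorescent anti-chicken IgY. Include a secondary-only control, since embryos contain their own IgY. If that fails or your subgroup differs, try an in situ probe against the subgroup-specific region of the gp85 envelope gene, validated the same way. For new constructs, try an epitope tag or fluorescent reporter, keeping the insert below about 2.5 kb.

Gag staining remains suitable for detecting RCAS in the DF-1 fibroblast line, which lacks this background, alongside an uninfected well. This staining error cannot affect experiments that never use Gag to select or score cells or embryos. Otherwise, screen the flock before counting Gag-positive cells as infected, including cells cultured from embryos.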